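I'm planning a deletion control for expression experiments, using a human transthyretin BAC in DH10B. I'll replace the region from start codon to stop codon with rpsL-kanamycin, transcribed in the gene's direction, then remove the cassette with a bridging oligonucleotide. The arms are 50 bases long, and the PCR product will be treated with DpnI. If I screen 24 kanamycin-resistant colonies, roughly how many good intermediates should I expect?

Quite a lot rests on a stage that leaves no trace in your deletion. Ordinary efficiency figures describe how readily DNA recombines, and assume that cells can keep whatever is made. When a temporary construct is unstable in one arrangement, those figures can promise plenty of clones while the usable yield is nil.

Here the temporary construct is the BAC with the cassette in it, and the arrangement is the cassette's direction. General experience would suggest that most of your 24 will be right, but you should be prepared for none. You might then blame your cells or primers and repeat the same design.

At the human transthyretin locus, rpsL-kanamycin inserted in the gene's direction does not yield stable intermediates, whereas the opposite orientation does. That could not be deduced from the map. Transcription from the cassette into neighbouring DNA is one possibility, but the cause is unknown.

Reverse the cassette before ordering primers, by exchanging their 24-base cassette-binding segments and leaving the arms alone. There is no dependable success rate even for that design, so screen a 96-well plate by PCR across both junctions. Confirm positives by pulsed-field analysis of a digest, retransform, and use a clone that keeps its pattern and streptomycin sensitivity after regrowth.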